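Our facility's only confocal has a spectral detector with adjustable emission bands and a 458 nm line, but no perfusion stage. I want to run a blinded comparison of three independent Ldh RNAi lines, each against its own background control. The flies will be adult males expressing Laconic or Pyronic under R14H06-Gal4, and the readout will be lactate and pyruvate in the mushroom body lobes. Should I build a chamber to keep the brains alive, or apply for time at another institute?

You need neither. Both sensors still report genotype differences in these mushroom bodies after brief cold fixation, so keeping brains alive adds work that your comparison does not require.

Have a colleague code the vials, and process each RNAi line alongside its control. Dissect in PBS, fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount. Identical handling across the coded groups matters most.

Excite at 458 nm and set the detector to collect 480–500, 525–545 and 595–615 nm simultaneously, for donor, acceptor and autofluorescence. Remove background and autofluorescence by linear unmixing, then average YFP/CFP over each lobe in a 1 μm slice through its widest part.

A higher ratio means less metabolite. Effective Ldh knockdown raises the Laconic ratio and lowers the Pyronic ratio in γ lobes, with no detectable change in the Ldh-poor α lobes, which guard against a uniform optical artifact. Book your own confocal, image on the day of fixation, and report each line's difference from its control as a relative difference in fixed tissue.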